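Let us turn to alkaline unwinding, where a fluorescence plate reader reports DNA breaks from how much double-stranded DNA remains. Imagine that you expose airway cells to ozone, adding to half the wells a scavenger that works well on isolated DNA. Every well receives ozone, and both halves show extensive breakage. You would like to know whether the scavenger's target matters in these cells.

Such readings combine breaks from ozone with any that the reagent provokes in living cells, so protection can be hidden. In lymphocyte comets, carboxy-PTIO alone can score roughly 60% damage, with or without plasma, despite protecting plasmid. Elsewhere it can appear harmless, so check your own system.

Run ozone-free wells with scavenger, solvent, buffer and a positive control, all handled identically. If the scavenger causes breaks, find a harmless dose that still protects isolated DNA, or choose another. Without that clean baseline, failure to protect tells you nothing about the target.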